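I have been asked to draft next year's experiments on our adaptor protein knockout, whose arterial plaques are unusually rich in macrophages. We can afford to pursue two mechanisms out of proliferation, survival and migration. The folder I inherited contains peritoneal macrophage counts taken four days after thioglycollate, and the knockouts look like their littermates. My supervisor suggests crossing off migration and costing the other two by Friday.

I can't cross anything off yet. At steady state, a count is influx divided by the per-cell loss rate, so sluggish cells that arrive slowly and leave slowly could give these very numbers. That explanation is unproven, but we might be discarding the mechanism behind the plaques. I'll make the budget conditional on two experiments.

First, I'll randomize each genotype on day 4 to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, then count live lavage macrophages four hours later. A pilot must show that our LPS clearly lowers wild-type counts. Retention is the LPS geometric mean over the PBS geometric mean. The exponentiated genotype-by-treatment interaction on log counts gives Q, knockout retention over wild-type retention. Values above 1 suggest impaired exit.

Second, whatever that shows, I'll run LPS-free macrophages through transwells with and without MCP-1, comparing each condition separately.

Migration gets funded if Q's confidence interval excludes 1 and the transwells agree. I'll drop it only if both assays' intervals fit equivalence margins set beforehand. Anything else leaves it open.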